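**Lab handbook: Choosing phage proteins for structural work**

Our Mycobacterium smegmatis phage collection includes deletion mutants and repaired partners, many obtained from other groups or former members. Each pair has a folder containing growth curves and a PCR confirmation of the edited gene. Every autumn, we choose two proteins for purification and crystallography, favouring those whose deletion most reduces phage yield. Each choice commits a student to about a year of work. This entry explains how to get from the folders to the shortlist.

Before committing to a protein, establish that its mutant and repaired phage match across the genome. Ranking directly by yield may reward an unrelated mutation. Partners from experienced laboratories can pass PCR and still be separated by a dozen or more protein-altering changes, and consistent growth curves will not expose this.

1. **Sequence the whole genomes of the lysates behind the curves.** Include the parent where we have it, and avoid extra passages. This step matters most, because plaque picking, propagation and tube mix-ups all change what a stock contains. Skip it only if these working stocks have already been compared genome-wide.

2. **Map each set to the same reference.** Check substitutions, indels, large deletions, foreign sequence and the edit's junctions, since the construct may differ from its description. List unresolved repeats so that nobody assumes they were checked.

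3. **Tabulate coding effects and frequencies.** Divide variant reads by total reads at each position. An intermediate fraction warns that the lysate may be mixed.

4. **Set the partners side by side.** Expect essentially the same near-fixed variants outside the repair. Many unshared variants make the recorded pedigree doubtful, and any of them might affect yield. Shared ones cannot explain the gap alone.

5. **Rank the pairs separated only by the edit.** A matching, sequenced parent is an acceptable control. Inspect overlapping and adjacent genes, because the deletion could act through a different protein from the one we plan to purify.

6. **Hold mismatched candidates for retesting.** Many stray mutations do nothing measurable, so these genes may still be good choices. Either rebuild from one clone and resequence, or confirm low yield in independent mutants and normal yield in several intact strains. Finding a suspect variant in a normally growing phage argues against it being the sole cause.

7. **Label unchecked candidates as provisional.** Give the measured reduction, and say that only the target was verified and other mutations remain possible. There is no reliable estimate of how often pairs mismatch, so we check our own.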